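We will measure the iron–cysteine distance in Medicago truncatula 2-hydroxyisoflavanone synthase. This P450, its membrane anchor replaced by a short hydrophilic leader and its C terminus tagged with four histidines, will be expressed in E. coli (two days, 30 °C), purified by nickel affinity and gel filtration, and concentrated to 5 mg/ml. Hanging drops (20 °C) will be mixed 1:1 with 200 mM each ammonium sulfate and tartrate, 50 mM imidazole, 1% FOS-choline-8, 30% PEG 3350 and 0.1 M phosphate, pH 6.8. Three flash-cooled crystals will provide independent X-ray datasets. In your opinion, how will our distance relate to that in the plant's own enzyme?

In a P450, a conserved cysteine thiolate binds the heme iron deep within the catalytic domain. The bond length is set mainly by coordination chemistry and the surrounding loop. The membrane anchor and C terminus lie well away from this bond, and E. coli supplies the same heme b as the plant, so the construct should preserve it.

The imidazole deserves a thought, because at tens of millimolar it will probably bind the iron opposite the cysteine, replacing water. To matter, it would have to shift the bond by more than your coordinate error, roughly 0.1 Å at ordinary resolution. Both the water-bound and imidazole-bound forms are six-coordinate and low-spin, however, and their iron–sulfur distances should differ by only a few hundredths of an ångström.

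I therefore expect roughly 2.2–2.4 Å, matching the resting plant enzyme within experimental uncertainty. Report the mean and spread from the three crystals, together with the resolution, any restraint on the bond and the sixth ligand you observe.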